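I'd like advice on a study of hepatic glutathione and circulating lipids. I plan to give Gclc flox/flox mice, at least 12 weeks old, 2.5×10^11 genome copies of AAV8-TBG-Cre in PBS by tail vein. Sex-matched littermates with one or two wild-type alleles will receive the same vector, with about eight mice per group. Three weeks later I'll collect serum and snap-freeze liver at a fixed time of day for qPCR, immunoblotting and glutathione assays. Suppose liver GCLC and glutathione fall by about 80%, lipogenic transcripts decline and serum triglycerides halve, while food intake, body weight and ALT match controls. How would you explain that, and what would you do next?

I start with serum triglyceride, which reflects intestinal input and hepatic secretion minus clearance. Reduced feeding or liver failure could lower it without any specific role for glutathione, but injury or undernutrition sufficient to halve it should usually show in ALT, intake or weight. Those match, sampling time is fixed, and both groups receive Cre vector. If glutathione were irrelevant, I would expect matching triglycerides too.

Could an intravenous vector delete Gclc elsewhere? To explain this result, it would need substantial recombination in tissue such as intestine or fat. AAV8 strongly favours liver and TBG restricts expression largely to hepatocytes, so that is unlikely at this dose. The lipogenic changes also occur in the liver itself. Residual GCLC is consistent with non-parenchymal cells and some unrecombined hepatocytes.

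My reading is that hepatocyte glutathione synthesis supports lipogenesis and circulating triglycerides. The likeliest mechanism is that depletion activates NRF2 through KEAP1 cysteine modification, dampening the SREBP1c lipogenic programme and reducing VLDL triglyceride output, although these data do not yet establish that chain.

Next I would measure Nqo1 and other NRF2 targets, mature SREBP1 and liver triglyceride in the frozen tissue. Fat accumulation would point towards defective export instead. I would then measure lipogenesis with deuterated water and secretion after poloxamer 407. The decisive test is to delete Gclc and Nfe2l2 together, alongside single knockouts and with ALT monitoring. Restored lipogenic transcripts and triglycerides despite low glutathione would identify NRF2 as the mediator.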